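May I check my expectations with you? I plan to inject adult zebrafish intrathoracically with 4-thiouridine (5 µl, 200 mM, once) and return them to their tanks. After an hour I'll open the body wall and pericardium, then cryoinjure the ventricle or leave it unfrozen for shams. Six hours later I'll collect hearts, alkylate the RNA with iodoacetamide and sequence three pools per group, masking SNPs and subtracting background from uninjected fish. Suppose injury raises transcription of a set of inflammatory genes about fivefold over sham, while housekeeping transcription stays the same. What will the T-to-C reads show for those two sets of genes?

Your T-to-C reads reflect both transcription and the availability of labeled nucleotide, so the comparison depends on sham and injured hearts seeing similar amounts of label.

Opening the pericardium could let some 4-thiouridine escape. However, nucleosides enter cells within minutes, there is an hour for uptake, and the phosphorylated forms are retained. Your 1 µmol dose is also generous, roughly 2 mM if spread through a half-gram fish. Most importantly, shams get the same opening, so leakage should cost both groups similar sensitivity without creating a difference between them.

Freezing is the part that shams don't share. It kills some tissue, disturbs local perfusion and recruits leukocytes, so its effects needn't cancel. But most of the heart survives and was loaded beforehand. Erasing a fivefold induction would take a severalfold loss of labeling in the responding cells, whereas a modest shift is more plausible. Housekeeping conversion rates will reveal any broad imbalance, though some inflammatory signal may come from incoming cells.

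Labeling also begins an hour before injury, adding baseline transcripts to both groups. With steady labeling, stable RNA and immediate induction, the ratio would be roughly (1 + 6 × 5)/7, or 4.4. Fading label or delayed induction would lower it, while rapid turnover of those early transcripts would bring it nearer five.

You should therefore see clearly more T-to-C reads for the inflammatory genes after injury, roughly three- to fivefold over sham, while housekeeping genes show conversions above background at similar levels in both groups. Compare normalized labeled-read abundance, checking the scaling against housekeeping genes. The labeled fraction of each inflammatory transcript may rise much less, because its total abundance rises too and short-lived messages can be mostly new even in shams.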